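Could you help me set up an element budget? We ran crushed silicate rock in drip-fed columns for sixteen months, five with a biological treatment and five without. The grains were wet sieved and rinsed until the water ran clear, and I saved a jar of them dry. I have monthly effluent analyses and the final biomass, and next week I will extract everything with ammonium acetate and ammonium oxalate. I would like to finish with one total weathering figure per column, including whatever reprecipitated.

I would keep that budget in two parts, because your jar cannot supply a constant background. Thoroughly rinsed fresh grains can still give up more to these reagents than weathered ones do, especially if they are basaltic. The likely, though unproven, reason is that leaching strips away reactivity created by crushing. Deducting the jar value could therefore produce negative "precipitation" and erase real weathering from your total.

For release, report cumulative effluent export less inputs, plus biomass uptake, and call it a minimum. Check whether the first months show a solute pulse, as expected if reactive material was being lost.

For solids, use one protocol throughout. Multiply blank-corrected molarity by extract volume and by the ratio of column to subsample dry mass. Show jar and column results side by side as acetate-extractable and oxalate-extractable moles, describing any difference as changed extractability. Then get your relative treatment effect by comparing the five treated columns with the five equally leached controls.

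Claim reprecipitation only if grain surfaces and extract element ratios support it. Otherwise leave it unresolved, with the final pools as upper limits on recoverable secondary material.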